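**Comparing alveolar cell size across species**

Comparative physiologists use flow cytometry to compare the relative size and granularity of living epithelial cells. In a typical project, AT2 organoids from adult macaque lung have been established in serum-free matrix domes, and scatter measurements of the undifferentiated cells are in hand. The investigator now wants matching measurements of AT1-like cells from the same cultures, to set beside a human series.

Choose the medium for live recovery. In adult human organoids, LATS inhibition with withdrawal of Wnt activators and growth factors can yield vacuolated structures that dissociate with damage, distorting scatter. AGER induction requires no withdrawal, so add the inhibitor, initially 10 µM TRULI, to complete expansion medium for seven days. Digest in TrypLE at 37°C, inspecting every four minutes for up to thirty. Gate on AGER, since the culture is mixed and its AT1-like cells are largely transitional. Transfer to macaque is unproven, so first count live AGER-positive singlets from spare domes.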